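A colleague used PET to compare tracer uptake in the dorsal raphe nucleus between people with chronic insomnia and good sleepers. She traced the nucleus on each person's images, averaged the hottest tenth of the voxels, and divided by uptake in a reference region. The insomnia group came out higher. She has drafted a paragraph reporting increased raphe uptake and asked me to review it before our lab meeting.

Her value rests on a few voxels, and her tracing decides which are eligible. In collicular fMRI, an apparent tinnitus increase can vanish with a template outline and fixed voxels. The outline seems to matter most and can shift patients more, so the bias need not cancel. Evidence is thin, so she should check directly. I would substitute an atlas outline, keeping her hottest-tenth rule, then separately try whole-mask averages. She should compare each person's traced-minus-atlas value between groups, and claim increased uptake only if its direction and rough size survive both outlines.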